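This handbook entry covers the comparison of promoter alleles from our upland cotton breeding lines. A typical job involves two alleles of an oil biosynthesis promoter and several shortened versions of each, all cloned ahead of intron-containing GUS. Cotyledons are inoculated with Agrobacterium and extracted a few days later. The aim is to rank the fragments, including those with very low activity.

1. Put every construct into LBA4404 when detection is the priority. It yields around four times the activity of EHA105 and ten times that of the customary GV3101, which can leave faint alleles tied at background. These factors are provisional, so verify them with one construct.

2. Switch the whole set to EHA105 with 0.01% Tween 20 if alleles differ in stress motifs. LBA4404 and Silwet L-77 both heighten wound-responsive transcription and could distort the ranking.

3. Suspend cells at OD600 0.8–1.0 in half-strength MS, pH 5.8, with 3% sucrose and 165 µM acetosyringone to promote transfer. Degas briefly and add 0.01% Tween 20. Confirm these additives with LBA4404, because they were tuned for EHA105.

4. Try harvests at three to five days to find when the faintest construct is clearest in healthy tissue.

5. Assay three or more seedlings each, since pieces of one cotyledon are not independent. Subtract a strain-matched promoterless control to remove background.

6. Measure GhWRKY40 relative to GhUBQ7 in inoculated and untreated plants to see how much stress you introduced.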